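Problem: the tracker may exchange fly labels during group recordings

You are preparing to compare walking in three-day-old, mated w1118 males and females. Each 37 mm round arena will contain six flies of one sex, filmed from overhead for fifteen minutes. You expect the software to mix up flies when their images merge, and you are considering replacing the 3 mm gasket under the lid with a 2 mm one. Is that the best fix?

Leave the 3 mm gasket in place. The thinner one limits overlaps, but it also makes paths less straight and increases time spent moving in the centre. Females' locomotion changes roughly 50% more than males', judged against normal variation, so you risk altering the sex difference. Whether body size explains this is not known, and size matching is not a dependable workaround.

Deal with exchanged labels during analysis:

1. Load each arena with a single sex, genotype and treatment, so that swaps occur only between flies in the same experimental group.
2. Mark off the outermost 3 mm as the edge and the remainder as the centre. Report both, because merging them can disguise changes in males' spacing and central moving time.
3. Average every metric across the flies and use each video as one data point. Uncorrected swaps matter little to these values, although you forgo individual results.
4. Check sample footage for measures that depend on the identities of interacting flies.

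Reserve full swap correction for following individuals or mixed groups. For this comparison, record at 3 mm and analyse the video means.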